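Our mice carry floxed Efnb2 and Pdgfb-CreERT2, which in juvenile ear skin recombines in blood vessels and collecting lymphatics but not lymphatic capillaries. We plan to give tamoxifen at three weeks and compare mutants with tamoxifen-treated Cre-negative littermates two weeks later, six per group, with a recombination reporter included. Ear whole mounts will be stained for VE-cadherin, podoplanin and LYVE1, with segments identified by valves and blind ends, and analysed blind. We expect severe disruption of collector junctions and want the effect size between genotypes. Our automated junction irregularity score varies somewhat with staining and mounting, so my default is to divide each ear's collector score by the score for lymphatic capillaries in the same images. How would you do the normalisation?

Dividing by the capillary score would work if capillaries shared the collectors' technical variation and were unaffected by genotype. Being in the same images helps with the first condition, although their button junctions may respond differently to staining quality than the collectors' continuous zippers do.

The second condition depends on more than where Cre acts. Fluid leaves blood vessels, crosses the interstitium, enters lymphatic capillaries and drains through collectors. Your deletion reaches both ends of that route. Losing ephrin-B2 in blood vessels could change the fluid load, while the severe collector disruption you expect could cause leakage and poor drainage. The capillaries in between could spend up to two weeks under altered pressure and flow, at an age when their junctions can still remodel. Their score could therefore change without any recombination.

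Your reporter can confirm that capillaries escaped Cre, but cannot show that their junctions stayed normal. Likewise, using valves and blind ends protects against misidentifying segments, and blinding protects against observer bias, but neither stabilises the denominator. If collector irregularity doubled and capillary irregularity rose by half, the ratio would show only a 1.33-fold effect. If capillary junctions became more continuous and scored lower, it would exaggerate the effect. Neither shift is certain, but six animals per group are unlikely to exclude one large enough to matter, and effect size is what you want.

Staining and mounting variation can instead be handled through your Cre-negative littermates, which the deletion cannot affect.

So I would not divide by the capillary score. Stain, mount and image mutants alongside their littermates in balanced batches with fixed settings, and average the raw collector scores to one value per mouse. Then estimate the genotype difference and its confidence interval with batch as a blocking factor, and report the capillary score separately as an outcome in its own right.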